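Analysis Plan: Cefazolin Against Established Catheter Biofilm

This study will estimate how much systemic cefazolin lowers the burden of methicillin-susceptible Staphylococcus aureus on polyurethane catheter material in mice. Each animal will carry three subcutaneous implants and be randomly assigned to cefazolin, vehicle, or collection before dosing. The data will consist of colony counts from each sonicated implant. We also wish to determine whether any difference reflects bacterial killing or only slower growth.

Implant configuration. The primary analysis will use pieces split lengthwise before inoculation and placed lumen down. Unsplit pieces lack blood flow and become occluded by tissue and immune cells, which probably restricts drug entry. Their surviving bacteria would bias the estimate toward no effect.

Procedure.

1. We will cut 1 cm lengths, divide them longitudinally, and verify that no channel remains enclosed.
2. Pieces will be coated overnight in serum, exposed to about 10⁶ cells/mL for 90 minutes at 37°C, and rinsed. Extras will be plated to assess uniformity.
3. In all groups, the surgeon will seat the opened lumen directly on the underlying tissue and correct any inversion or overlap before closure.
4. Dosing will begin at the plateau of an untreated time course. Day three is provisional because that estimate applies to dexamethasone-immunosuppressed mice.
5. At recovery, we will record each piece's orientation and any plugging before sonication and plating.

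Validation. A preliminary run will compare vehicle with intraperitoneal vancomycin, 55 mg/kg twice daily for five days. Cultures must be pure, since this reference can fail when Candida albicans is present. The advantage of splitting rests on sparse evidence. If the reference fails, we will investigate access with split and unsplit pieces before inferring tolerance.

Calculation. The mouse is the experimental unit, and its value is the mean log10 CFU of its three pieces. The primary outcome is the vehicle group mean minus the cefazolin group mean, with a 95% confidence interval. A burden below the pretreatment level will indicate killing, whereas one below vehicle alone will indicate growth suppression. The experiment will be repeated on separate dates.

Scope. Conclusions will concern biofilm in contact with tissue and will not extend to clearance of closed devices. Lock therapy and effects of blood flow would require an intact vascular catheter model.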